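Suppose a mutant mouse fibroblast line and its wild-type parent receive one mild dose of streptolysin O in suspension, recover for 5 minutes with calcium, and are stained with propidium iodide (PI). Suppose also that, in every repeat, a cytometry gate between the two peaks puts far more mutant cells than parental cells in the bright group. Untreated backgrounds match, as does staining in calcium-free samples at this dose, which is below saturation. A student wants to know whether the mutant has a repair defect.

Keep the single dose and the valley gate, and report the defect. The justification follows from how a cell ends up on either side of that gate.

First, toxin opens pores, and cells given calcium work to restore their membranes. PI added afterward enters those that remain permeable. Freely permeable cells become bright, while sealed or unwounded cells stay dim.

Second, a cell that admits only a little dye can move right without crossing the valley. The gate then counts it as repaired. Such cells are likely to be partly resealed, and a line rich in them can look normal at a mild dose. That is why an apparent tie calls for several doses and a second gate at the upper edge of the untreated population. Laboratories differ in whether they see this, and overlaying the existing treated and untreated histograms will show whether these cells shift.

Third, that error matters when it conceals a difference. Here the mutant already has a large, repeatable excess of bright cells. Moving the gate lower would leave every one of them classed as leaky, and the student asks only whether a defect exists.

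Fourth, extra bright cells could reflect prior damage or heavier wounding. Matching untreated backgrounds deal with the former. Matching calcium-free samples deal with the latter, since a dose below saturation leaves room for unequal wounding to show.

The ordinary calculation therefore applies. Use the same valley gate for both lines, and compute for each sample:

Percent leaky = 100 × cells above the gate ÷ all cells analyzed.

Subtract the parental value from the mutant value within each repeat. Report the mean difference and its confidence interval, together with the dose, the recovery time and both controls. The student should conclude that the mutant repairs these wounds less well than its parent.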